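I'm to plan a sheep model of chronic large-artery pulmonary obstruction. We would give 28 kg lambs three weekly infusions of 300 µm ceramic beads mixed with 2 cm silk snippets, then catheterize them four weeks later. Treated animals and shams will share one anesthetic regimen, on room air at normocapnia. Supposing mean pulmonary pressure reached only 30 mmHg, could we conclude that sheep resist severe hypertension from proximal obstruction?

Anesthesia is the obvious worry, but matched drugs and controlled ventilation make it a poor explanation for a small gap between groups.

I'm more bothered that we release small objects into a branching tree and expect them to block its trunks. Anything carried by flow travels until it no longer fits. Small pieces reach the twigs, where many parallel routes can make up for those lost.

Our beads and snippets would probably pass straight through the lobar arteries. A pressure of 30 mmHg might then be credited to sheep physiology when we had never produced proximal obstruction at all. Adding more could bring acute right ventricular failure without fixing the location.

In young pigs, long silk alone makes lasting plugs in the main and lobar arteries, probably by tangling, and gives about 50 mmHg four weeks after the last session. It needs no beads, clot or drugs. I can only suspect that lambs behave similarly, so I'll propose a pilot with 15 cm strands of size 0 silk, flushed singly in saline, 15–30 per session. We would treat left, right and left a week apart, sparing the right cranial lobe and stopping at preset pressure ceilings or any fall in cardiac output. Before interpreting a low pressure, I'll locate the plugs by angiography and necropsy.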